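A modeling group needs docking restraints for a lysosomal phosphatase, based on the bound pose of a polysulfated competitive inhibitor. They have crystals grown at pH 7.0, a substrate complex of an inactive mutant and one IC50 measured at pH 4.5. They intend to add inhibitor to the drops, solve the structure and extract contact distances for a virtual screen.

Restraints require ligand density, which reflects occupancy, at best [L]/([L] + Ki) for ligand concentration [L]. If binding requires proton uptake, Ki can climb about a hundredfold over 2.5 pH units, emptying a site that still accepts substrate. Whether this applies must be checked for each enzyme.

Therefore, measure IC50 and Km from pH 7 to 3 and calculate Ki = IC50/(1 + [S]/Km), with substrate concentration [S] fixed. Soak and cryoprotect at the most inhibitory tolerated pH, using concentrated buffer and nearly saturating inhibitor. Derive restraints only from complete ligand density.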